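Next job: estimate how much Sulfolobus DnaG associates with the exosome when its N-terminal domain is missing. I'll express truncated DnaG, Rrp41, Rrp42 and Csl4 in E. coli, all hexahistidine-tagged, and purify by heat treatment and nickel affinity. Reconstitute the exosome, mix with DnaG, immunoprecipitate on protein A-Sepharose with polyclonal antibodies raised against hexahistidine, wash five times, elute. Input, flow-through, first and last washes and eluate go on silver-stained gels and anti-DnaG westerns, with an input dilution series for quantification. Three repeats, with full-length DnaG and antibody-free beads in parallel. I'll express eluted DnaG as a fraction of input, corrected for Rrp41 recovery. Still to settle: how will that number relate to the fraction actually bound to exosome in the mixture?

Co-immunoprecipitation relies on the antibody recognising the bait but not the prey. That normally holds because the antibody is specific to one protein, or because only one partner is tagged. Here DnaG carries the same hexahistidine tag as Rrp41, Rrp42 and Csl4, so the beads can capture it whether or not it touches an exosome.

For this to be negligible, the DnaG tag would have to be almost inaccessible. Its purification on nickel indicates that it is exposed. Multiply tagged exosomes may bind the beads more avidly, but direct capture of DnaG could still equal or exceed the real association. Antibody-free beads will look clean because this capture requires antibody, and full-length DnaG has the same problem. Correcting for Rrp41 recovery only rescales the mixed signal.

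Five washes could also strip weakly associated DnaG from the exosome. However, the released protein can still be held through its own tag, and there is no reason for the two errors to cancel.

The number will therefore most likely overestimate the bound fraction, and could be substantial even if truncated DnaG does not bind at all. It largely measures recovery of a tagged protein, making the truncation look more harmless than it may be. The remedy is to precipitate with anti-Rrp41 antibodies, use a distinct tag on one exosome subunit, or remove the DnaG tag. A control containing DnaG and antibody beads without exosome should then be near blank. The revised assay will measure association that survives washing, a lower bound on binding in the mixture.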